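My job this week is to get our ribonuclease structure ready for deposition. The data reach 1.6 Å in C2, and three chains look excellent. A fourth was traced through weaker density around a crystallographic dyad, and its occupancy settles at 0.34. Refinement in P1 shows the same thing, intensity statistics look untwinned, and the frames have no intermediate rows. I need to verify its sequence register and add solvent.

I cannot trust a register read from this map, because every stretch near the dyad is mixed with an equally strong rotated copy. Turning down the contour just displays more of both.

One-third occupancy suggests a threefold working cell. I will try c, confirming that C2 still generates a lattice without collisions. The good chains go in three times, spaced by the old c, and the fourth goes in once, all at occupancy 1. The data become (h, k, 3l).

Completeness will fall to a third, and the absent reflections must get free-R flags too, with existing flags retained. That makes REFMAC5 fill them from the model. Otherwise the map would stay superimposed.

After each Coot session I will recreate the translated chains from one edited set and refine with NCS restraints. Difference peaks will repeat every old cell, so chemistry must decide where each water belongs. The filled map will flatter my register, so I will validate geometry every round.

The deposited model will be collapsed to the real cell, with chain four and its solvent at 0.33, refined once against the original data and rechecked.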